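A protein chemist who sees labelled single subunits on a gel naturally assumes that they were single before labelling. Yet polysulfide-treated proteins can be linked in pairs that separate when the bulky label is added, probably because it breaks a fragile sulfur bridge.

An RNA analyst likewise expects digestion simply to release nucleosides. Certain heavily modified uridines, however, emerge partly as a heavier product, probably made during cleavage, and are undercounted. Both procedures manufacture something that then passes for part of the sample.

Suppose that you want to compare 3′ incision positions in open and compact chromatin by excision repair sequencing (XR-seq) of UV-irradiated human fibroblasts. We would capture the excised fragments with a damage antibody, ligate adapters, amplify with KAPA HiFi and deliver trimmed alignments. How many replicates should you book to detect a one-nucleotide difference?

That depends first on whether the read ends are real, since PCR can also create new forms. KAPA HiFi can amplify fragments that missed 3′ ligation, probably by priming on insert bases resembling the adapter's start. Trimming removes those bases, moving the apparent cut roughly three or more nucleotides toward the lesion and leaving a false motif downstream. Regions of different base composition could suffer unequally, and every replicate would repeat the error.

Book a pilot first. For each read length, count how often the three genomic bases past the 3′ end match the adapter's first three, and compare with chance. If there is an excess, strongest in short reads, discard matching reads at every length and exclude matching background sites. Unlike the altered uridines, these cannot be counted back in, because their true ends are unknown. Then choose your replicate number from the variation among the filtered pilot libraries.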